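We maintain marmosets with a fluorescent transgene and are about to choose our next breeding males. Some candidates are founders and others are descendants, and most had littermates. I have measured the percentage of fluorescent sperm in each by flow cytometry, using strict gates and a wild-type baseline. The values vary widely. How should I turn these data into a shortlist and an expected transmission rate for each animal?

First find out which males carry the gene, using PCR on sperm and on fibroblasts cleared of blood cells.

Strict gating does not prevent a non-carrier with a transgenic littermate from showing a sizeable positive fraction, on the order of a third. Littermates acquire each other's blood stem cells, and sibling-derived immune cells might leave protein on sperm. That explanation is unproven and the observations are few, so let your own DNA results decide. Even in carriers, the whole sperm peak tends to shift, and the percentage mostly tells you how far it has crossed your gate.

1. Mark everyone with a transgenic or untested littermate as unconfirmed, including those positive in blood or untreated skin.
2. Establish skin fibroblast cultures. Freeze, thaw and reculture them for five days or longer, then amplify the transgene and a host control gene.
3. Verify the cleanup in females that had male littermates. Any SRY remaining in their treated cultures means that depletion is incomplete.
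4. Test every candidate's sperm DNA with positive and negative reference samples. Shortlist males positive in both tests, and drop those negative in both. If a signal is weak or the tests disagree, purify the sperm to remove immune cells and repeat.
5. Now estimate transmission. For descendants with n unlinked, hemizygous insertions, use 1 − 0.5^n, which is one half for a single insertion. Test-breed mosaic founders, since the formula does not apply and even a founder with few fluorescent sperm may transmit.
6. Compare your estimates with offspring genotypes obtained from equally depleted cultures. Blood would inflate the carrier count.
7. Measure expression in the tissue you intend to study. Carriers can have dark tissues despite bright sperm, and silencing may vary with the construct.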